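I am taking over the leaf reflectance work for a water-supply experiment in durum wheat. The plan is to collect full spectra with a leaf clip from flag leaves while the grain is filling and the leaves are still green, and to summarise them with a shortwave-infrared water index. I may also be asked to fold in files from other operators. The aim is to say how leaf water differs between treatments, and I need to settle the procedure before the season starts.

The plan doesn't say which face goes towards the probe, and I need to settle that before anything else. These leaves read wetter from below on some water indices, especially those using 1600 nm. The lower face reflects less at that wavelength whether plants are irrigated or rainfed, and under irrigation it reflects more in the near-infrared too. Both push up (NIR − R1600)/(NIR + R1600), with R standing for reflectance. I can't guess the direction from the strong water bands near 1400 and 1900 nm, where it is the upper face that reflects less. If one treatment gets more lower-face scans than another, I could report orientation as water status.

So the data sheet gets a face column, filled in for every scan, and routine scans all go on the upper face. That lets me keep the 1600 nm index, which is among the most responsive to water regime.

Before merging anyone's files, I'll ask which face they used, and keep upper and lower scans apart. Where the answer is "both" or "no idea", I'll fit PROSPECT 5 to each spectrum in the comparison, mine included, and take equivalent water thickness. That estimate of water per leaf area distinguishes irrigated from rainfed plants without a detectable difference between faces.

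I also want the size of the gap in our plants. I'll scan both faces of about 20 leaves from the wettest treatment and 20 from the driest. For the index and for equivalent water thickness, I'll set the mean within-leaf difference beside the treatment difference. Any measure whose face gap is a meaningful share of the treatment gap stays on one face. Should we add lower leaves or earlier stages, I'll repeat this first, as they might behave differently.

Matching values from two faces could still both be off, so if absolute contents are requested I'll check a subset against (fresh mass − dry mass)/area.

My own scans will be upper face throughout, and any comparison involving unlabelled files will use equivalent water thickness.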